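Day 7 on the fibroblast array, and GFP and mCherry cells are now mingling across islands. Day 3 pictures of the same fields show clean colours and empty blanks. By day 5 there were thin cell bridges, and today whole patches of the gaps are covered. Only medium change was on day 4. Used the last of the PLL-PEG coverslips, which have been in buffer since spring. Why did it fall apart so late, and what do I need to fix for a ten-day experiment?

Most likely the old PLL-PEG gave way. Months in buffer can degrade it, then serum proteins and fibroblast matrix gradually make the gaps adhesive. Bridges followed by sheets point to migration, with the medium change an unlikely cause.

Coat fresh coverslips just before use, typically at 0.1 mg/mL in 10 mM HEPES, pH 7.4, for an hour after plasma cleaning. Even fresh PLL-PEG can fail within ten days, so seed lightly, widen the gaps and try 2% serum if your assay tolerates it.

Run a virus-free pilot to day 12, alongside covalently attached PEG or patterned polyacrylamide, and switch if the fresh PLL-PEG bridges. From this run, trust the day 3 data, but treat day 5 onwards as mixed.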